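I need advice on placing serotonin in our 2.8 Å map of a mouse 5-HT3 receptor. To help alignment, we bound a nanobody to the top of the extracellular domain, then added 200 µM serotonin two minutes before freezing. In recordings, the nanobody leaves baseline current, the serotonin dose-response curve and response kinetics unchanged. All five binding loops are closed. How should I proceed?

Proceed with standard ligand building, expecting five serotonins. Adding a binder first can be a problem when it potentiates, since favoring the activated shape may close a contacted subunit's pocket before agonist enters, even from far away. Your recordings show a functionally silent nanobody, so that driving force is missing and saturating serotonin should reach every site.

Fit serotonin to the density in each pocket, refine it with the surrounding side chains, and run your usual geometry and map-fit validation. You have no reason to remake the sample in reverse order.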